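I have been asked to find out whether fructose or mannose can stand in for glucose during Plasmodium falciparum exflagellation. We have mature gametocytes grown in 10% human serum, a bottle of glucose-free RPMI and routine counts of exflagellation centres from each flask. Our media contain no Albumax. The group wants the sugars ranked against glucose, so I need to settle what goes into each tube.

First I will set serum at 0.1%, or 10 µL per 10 mL, in every wash and activation medium. The ranking depends on a silent no-sugar control and a dependable glucose control. Serum holds about 5 mM glucose, so our usual 10% would supply 500 µM and make even a useless sugar look effective. Omitting serum would make exflagellation erratic despite ample glucose. At 0.1% I add only 5 µM, against a half-maximal requirement near 100 µM, and can still expect a full response when glucose is supplied.

That figure rests on one strain, so I will first titrate our serum from 10% to zero, with and without 11.1 mM glucose, on three independent cultures.

Once both controls behave, each sample gets three quick, equally timed washes at 37°C in its own test medium. I will activate with 100 µM xanthurenic acid at room temperature, count centres at 20 minutes and normalise to the same culture in glucose and 10% serum. Only then will I rank the sugars.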